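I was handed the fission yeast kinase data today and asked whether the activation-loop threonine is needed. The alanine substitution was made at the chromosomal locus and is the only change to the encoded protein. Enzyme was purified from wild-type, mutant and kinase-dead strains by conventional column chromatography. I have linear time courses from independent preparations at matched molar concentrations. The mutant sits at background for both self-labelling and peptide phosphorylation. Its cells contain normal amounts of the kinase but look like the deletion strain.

What matters here is that the substitution is the only change to the protein. These enzymes were made in their own organism and never carried a fusion partner.

Had I been given GST or MBP fusions, I would be asking for a second tag and some cleaved protein. A loop mutant can look healthy with one partner and almost dead with another while wild type works with both, and repeating the assay would never expose that. Here there is no partner to interact with the mutation, so building fusions would answer no open question. The cells also tell the same story as the purified enzyme.

I will therefore do the ordinary analysis. I will fit the slopes, subtract the kinase-dead rate from both mutant and wild type, and divide the first result by the second. I will show both readouts with their spread across preparations.

Provided the ratios are near zero, as the raw data suggest, I will report that the threonine is required under these conditions. Saying that it is phosphorylated would take direct detection.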